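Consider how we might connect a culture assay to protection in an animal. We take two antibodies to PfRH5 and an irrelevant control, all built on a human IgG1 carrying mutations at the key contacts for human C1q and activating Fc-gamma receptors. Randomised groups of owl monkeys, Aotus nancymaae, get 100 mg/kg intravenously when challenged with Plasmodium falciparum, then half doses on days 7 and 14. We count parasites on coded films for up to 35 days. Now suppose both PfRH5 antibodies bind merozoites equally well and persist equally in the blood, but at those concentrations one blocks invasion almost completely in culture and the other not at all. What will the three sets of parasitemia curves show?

A misleading outcome here would be protection credited to neutralization that really depended on the Fc. Working backwards, the unseen step would be that mutations chosen against human C1q and Fc-gamma receptors left binding to their owl monkey counterparts. The irrelevant antibody could not expose this, because it does not bind parasites.

The non-neutralizing antibody largely can, however. It shares the Fc, coats merozoites equally and persists equally, so substantial residual effector activity should lower its curve too. To escape notice, that activity would have to be both strong and specific to one epitope. With contact sites broadly conserved among primates and PfRH5 exposed only briefly, this is unlikely.

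A second possibility is that blockade in culture proves insufficient in the animal. Parasites multiplying roughly tenfold per cycle require about 90% inhibition to hold them level. The dose gives roughly 2 mg/mL in plasma initially, repeat doses offset its decline, and inhibition at circulating concentrations is stated to be almost complete. That should meet the requirement during dosing, although the margin narrows afterwards.

The irrelevant-control and non-neutralizing curves should therefore rise together, approximately exponentially, reaching treatment levels in roughly one to two weeks. The neutralizing group should remain undetectable or show delayed, low parasitemia, with most animals avoiding treatment for high counts. Occasional late breakthrough is possible as antibody wanes. That pattern would support invasion blockade as sufficient for protection at these high concentrations.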